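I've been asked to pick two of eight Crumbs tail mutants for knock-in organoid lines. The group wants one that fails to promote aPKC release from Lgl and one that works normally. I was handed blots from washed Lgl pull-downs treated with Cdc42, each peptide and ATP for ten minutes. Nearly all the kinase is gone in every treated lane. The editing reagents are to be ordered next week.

I can't choose from these blots, because ATP alone would probably have cleared those lanes. Washed complexes act mostly nucleotide-free, skipping the slow ADP departure that Crumbs and Cdc42 seem to promote. I could easily label a dead mutant normal and waste months on it.

So I need to put ADP back first. I'll give fresh beads 10 µM ADP with 10 mM MgCl2 in Tris-buffered saline at pH 7.4, trying 15 minutes with no washout. Working at 16 °C, I'll take time zero, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, and follow immediately with 100 µM ATP. Samples at 2.5, 5, 10 and 15 minutes will give early slopes of normalized kinase-to-bait signal.

Before trusting those slopes, I need to see loading suppress ATP-only release and wild-type regulators rescue it. Then I'll seek one mutant resembling the no-peptide control and one matching wild type, even at lower peptide concentrations. This ranking is an untested use, so I'll repeat it before we order.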